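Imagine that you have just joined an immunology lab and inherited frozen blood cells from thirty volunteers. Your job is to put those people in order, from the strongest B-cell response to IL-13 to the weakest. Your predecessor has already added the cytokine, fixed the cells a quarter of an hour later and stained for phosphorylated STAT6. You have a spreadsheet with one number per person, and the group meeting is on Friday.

Those numbers come from two kinds of IL-13Rα1, mixed differently in each person. Both support STAT6 phosphorylation, but the truncated kind suppresses later responses, so sorting your spreadsheet could put a weak responder first. Instead, grow each volunteer's purified B cells for a day with and without 20 ng/mL IL-13. Among live B cells, subtract the untreated culture's CD23-positive percentage from the treated culture's, and sort on that. Phosphorylation becomes your second column. Donor evidence is still sparse, so compare the columns yourself and retest people at either end.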